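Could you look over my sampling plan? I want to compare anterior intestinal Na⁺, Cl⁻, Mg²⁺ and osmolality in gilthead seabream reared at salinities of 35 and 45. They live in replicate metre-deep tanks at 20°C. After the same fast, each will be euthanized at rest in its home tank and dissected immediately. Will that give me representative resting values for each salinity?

Yes, it will. Immediate dissection becomes questionable when a fish has just been hauled from depth. Blackbelly rosefish reeled from around 400 m, for example, arrive with much more Na⁺ and less Mg²⁺ in the anterior gut than they have after recovery, so they need holding and a test for capture effects. Your seabream will be resting in their rearing water until euthanasia, with no fight, ascent or warming. They are already in the state you want to describe.

Sample both treatments at similar times of day, alternating between them. Draw blood promptly, clamp the anterior intestine at consistent landmarks, blot the outside and drain the contents into a tube. Cap it to prevent evaporation, spin down the solids and measure ions and osmolality in the supernatant. Read plasma osmolality alongside it, and treat the tank as your unit of replication.

You need no extra recovery period or towing test. Dissect straight away and report the results as resting values for fasted seabream at each salinity.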